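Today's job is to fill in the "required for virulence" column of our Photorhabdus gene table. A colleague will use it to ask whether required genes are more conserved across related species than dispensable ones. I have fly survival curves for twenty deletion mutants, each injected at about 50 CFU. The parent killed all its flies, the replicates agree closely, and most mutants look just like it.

The conservation analysis will inherit whatever I mislabel. Fifty cells sounds tiny, but it was fully lethal, so mildly impaired mutants may have killed as fast as the parent. My "dispensable" group could therefore contain real contributors and blur the contrast. Neither tight replicates nor a few striking mutants exclude that.

For now I will enter "no difference detected at 50 CFU" and request another round. We should reduce the parent's dose threefold at a time until mortality is about 90–95%, then test the mutants at that level and threefold above it. I want over 50 flies per group, about four days of scoring, plate counts showing equal doses, and repeats from fresh cultures. Each mutant gets a log-rank test against its concurrent parent at each dose.

The column can then distinguish attenuation at both doses, at the lower only, and at neither. I can't predict how many labels will change, as the evidence for this masking is narrow. Retesting will tell us, so the conservation analysis should wait.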